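A bacterial geneticist would naturally assume that a gene which resists clean deletion is essential. Yet I read that the deletion may also lower expression of essential genes downstream, possibly by removing a promoter inside the target.

Similarly, a mutation used to stop ATP hydrolysis in yeast's origin recognition complex also weakens its DNA binding under stringent conditions. Both tools may remove something extra, which would inflate the importance of their target.

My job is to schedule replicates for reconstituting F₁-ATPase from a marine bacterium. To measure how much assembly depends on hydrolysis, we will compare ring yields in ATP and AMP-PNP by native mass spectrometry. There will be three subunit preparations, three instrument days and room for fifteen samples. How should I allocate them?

Every replicate would rely on one supposedly selective change, so any collateral damage would repeat too. AMP-PNP is my deletion or mutation, and ring integrity corresponds to downstream expression or DNA binding. I could get a precise overestimate of the need for hydrolysis.

Analogues are not interchangeable in F₁ assembly. In one bacterial enzyme, AMP-PNP can yield only α₂β₂γε although ADP and ATPγS complete the ring. The third αβ pair seems unusually sensitive. Reports conflict, so for my organism this is a suspicion to test.

Each day gets one preparation and five conditions: ATP, ADP, ATPγS, AMP-PNP and none. I will keep nucleotide and MgCl₂ at 2 mM throughout, score α₃β₃γε separately for each ligand against that day's ATP control, and check missing rings by size-exclusion chromatography.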